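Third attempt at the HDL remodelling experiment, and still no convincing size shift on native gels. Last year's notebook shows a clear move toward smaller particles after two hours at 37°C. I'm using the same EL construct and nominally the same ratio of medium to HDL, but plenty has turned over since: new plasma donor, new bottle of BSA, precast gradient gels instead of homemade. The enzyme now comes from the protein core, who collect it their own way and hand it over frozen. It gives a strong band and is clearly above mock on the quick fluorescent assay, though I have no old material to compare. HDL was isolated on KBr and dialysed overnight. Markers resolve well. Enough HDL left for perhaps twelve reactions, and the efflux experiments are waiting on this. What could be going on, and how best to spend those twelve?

My best bet is that the core's EL is too weak or dies early at 37°C, which neither a band nor a quick assay excludes. Ask about heparin, serum, collection time and thawing. Heparin improves yield, but around 1 U/ml in the reaction can speed EL's decay. Next comes the BSA, which must be fatty acid free to relieve product inhibition. Less likely, the donor's HDL is already small or the gels compress the HDL range.

Before spending HDL, make fresh medium last year's way and compare fluorescent rates with the core's after 0, 15, 30 and 120 minutes at 37°C. If they use more heparin, test whether their dose matters by spiking a fresh aliquot to match. If that decays faster, request a harvest at 0.1 U/ml. Then run two-hour reactions, using verified fatty acid free BSA at about 1% unless stated:

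1. Use three for mock, core enzyme and fresh enzyme. A shift with fresh alone implicates the core's prep, so make your own.
2. Use one for fresh enzyme with your current BSA. If the shift disappears, replace the bottle.
3. Use two for core enzyme replenished every 30 minutes and a volume-matched mock. Rescue means you need more active enzyme.
4. Keep six to confirm the winner and pilot the efflux.

Measure free fatty acids in each. Good release without a shift points to the gel or donor, so rerun leftovers on a homemade gel. If even fresh enzyme releases little, redialyse the HDL to remove residual KBr, then fall back on pooled plasma.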